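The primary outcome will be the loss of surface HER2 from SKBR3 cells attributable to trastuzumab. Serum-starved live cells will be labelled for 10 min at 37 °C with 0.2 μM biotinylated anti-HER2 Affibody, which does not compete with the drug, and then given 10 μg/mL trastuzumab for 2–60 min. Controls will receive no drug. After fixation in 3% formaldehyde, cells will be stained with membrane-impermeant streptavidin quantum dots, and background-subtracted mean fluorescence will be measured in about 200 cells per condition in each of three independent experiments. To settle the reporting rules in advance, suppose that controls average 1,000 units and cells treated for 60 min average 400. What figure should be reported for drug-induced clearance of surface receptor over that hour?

I'm labelling a starting pool of receptors and then asking how much remains accessible from outside, so I first want to check supply and timing. Trastuzumab at 10 μg/mL is about 67 nM. Roughly 100,000 cells with two million receptors each carry 0.3 pmol of HER2, against 67 pmol of drug and 200 pmol of Affibody per millilitre. Neither runs out, and at typical association rates both should bind within minutes.

Could the Affibody itself drive uptake? It is small, does not act as an activating ligand, and in monovalent form cannot crosslink HER2. The multivalent quantum dots could, but they arrive after fixation. Affibody-bound HER2 generally internalises over hours, and the controls carry the same label, so any basal uptake or label dissociation is already reflected in their 1,000 units, given the same hour of incubation. To mislead me, the label would have to substantially change the response to trastuzumab, and I see little reason to expect that from a small binder at a separate site.

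I also wonder about crowding of the quantum dots. Two million receptors over roughly 2,000 square micrometres sit about 30 nm apart, while the dots are roughly 15–20 nm across. Dense patches may therefore be undercounted, which would mainly compress the brighter control signal and make my estimate somewhat conservative. Conversely, bound antibody would have to block more than half of the dot binding to mimic this loss. That seems unlikely with separate epitopes, and it would appear as an abrupt drop within the first few minutes of the time course.

I would report 60% drug-induced clearance at 60 minutes, calculated as (1,000 − 400)/1,000, with 40% remaining. I would define it as loss of prelabelled surface HER2 relative to time-matched, labelled, no-drug controls, with no further correction for the Affibody.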